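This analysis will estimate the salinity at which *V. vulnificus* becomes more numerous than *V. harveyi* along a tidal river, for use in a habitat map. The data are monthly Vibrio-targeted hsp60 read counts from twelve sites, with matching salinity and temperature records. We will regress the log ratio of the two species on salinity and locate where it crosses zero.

A crossover fitted to raw reads would probably give *V. vulnificus* too much territory. It and *V. cholerae* tend to be overrepresented, roughly twofold at a fifth of reads, possibly through primer affinity and having hsp60 on both chromosomes.

Because that figure is weakly established, we will extract and sequence our own counted-cell mixtures of the river's main species. An even mixture will supply efficiencies, e = read share / cell share, and uneven mixtures will test them. We will divide each species' reads by its e before fitting, carrying residual error into the crossover interval.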